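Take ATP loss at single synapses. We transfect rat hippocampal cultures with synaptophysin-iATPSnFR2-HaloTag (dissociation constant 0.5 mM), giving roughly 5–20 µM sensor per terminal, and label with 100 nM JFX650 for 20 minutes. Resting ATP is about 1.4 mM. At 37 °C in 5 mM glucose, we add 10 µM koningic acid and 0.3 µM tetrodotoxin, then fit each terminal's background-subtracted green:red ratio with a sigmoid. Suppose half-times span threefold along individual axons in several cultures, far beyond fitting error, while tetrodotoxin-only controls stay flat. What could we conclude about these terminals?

The sensor's green fluorescence rises when it binds ATP, while JFX650 on the same molecule reports how much sensor is present, so the ratio corrects for expression and terminal size. Koningic acid inhibits GAPDH, stopping glycolytic ATP production and the supply of pyruvate from glucose to mitochondria. Tetrodotoxin prevents action potentials, so we are watching resting terminals run down their ATP.

Because the sensor binds ATP and its concentration varies fourfold, we might wonder whether heavily loaded terminals decline more slowly simply because it buffers them. At 1.4 mM ATP and a dissociation constant of 0.5 mM, it is about 74% occupied and holds roughly 4–15 µM ATP. That is at most about 1% of the free pool, whereas a threefold delay would need a bound reserve larger than the pool itself. Buffering cannot explain the spread.

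Binding also determines what the half-time means. The signal is halfway down when occupancy reaches about 37%, which corresponds to roughly 0.3 mM ATP for a typical starting level. We are therefore timing the loss of about four fifths of the ATP, using the same binding curve at every terminal. The flat controls show that bleaching and drift do not produce the decline, and comparisons along one axon share the same cell, bath and drug addition.

We could conclude that terminals of the same neuron really differ, by about threefold, in how long they sustain ATP at rest after glycolysis is blocked. Each half-time reflects the local balance of starting ATP and other energy reserves, consumption and remaining supply, and the measurement does not say which of these varies. Resting energy balance is thus a property of the individual terminal, and it is not uniform along the axon.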